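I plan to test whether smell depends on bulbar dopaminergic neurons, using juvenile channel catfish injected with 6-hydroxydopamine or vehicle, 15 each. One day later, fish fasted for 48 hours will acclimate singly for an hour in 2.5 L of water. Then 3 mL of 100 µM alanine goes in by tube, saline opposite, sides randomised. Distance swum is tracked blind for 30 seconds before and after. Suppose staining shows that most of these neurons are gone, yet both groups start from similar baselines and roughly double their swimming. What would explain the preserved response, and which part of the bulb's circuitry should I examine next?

Before I look for compensation in the bulb, I need to ask whether these fish have to smell alanine to respond to it. Channel catfish carry taste buds over their barbels and entire body surface, and L-alanine is among their strongest taste stimuli, with nerve thresholds around the nanomolar range or below. My 3 mL of 100 µM contains 0.3 µmol, which gives 120 nM even when fully mixed into 2.5 L. The plume a fish meets in the first 30 seconds will be much stronger. That is roughly a hundred times the taste threshold or more, and taste can drive food searching in catfish without olfaction. A hungry fish with no sense of smell could therefore double its swimming.

I also wonder about the disturbance from adding fluid. Saline on the opposite side would help if I scored side preference, but total distance cannot separate a response to alanine from a response to either inflow. I would guess this contributes less than taste, and saline-only trials would measure it.

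Surviving dopaminergic neurons might be sufficient, or their loss might affect discrimination more than detection, since they mainly modulate glomerular input. However, I would expect the same swimming result whether smell was normal or abolished, so I have no evidence for either explanation.

My likeliest reading is that taste sustains the response, leaving the role of these neurons in smell untested. I would not choose a bulbar circuit to examine yet. First I would run the assay in fish with blocked nares or cut olfactory tracts, alongside shams, expecting the response to persist. Then I would retest the lesion with a task that those anosmic fish demonstrably fail, such as a learned odour discrimination, or record odour-evoked bulb output directly. Simply diluting the alanine is unlikely to help, because the sensitivities of taste and smell overlap.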